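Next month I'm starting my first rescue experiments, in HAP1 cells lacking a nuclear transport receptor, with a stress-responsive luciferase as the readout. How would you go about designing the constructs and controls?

I'd make stable rescue pools by lentiviral transduction, then transiently transfect the reporter. HAP1 transfection is uneven, and an overexpressed transport receptor can itself disrupt transport.

Use untagged cDNA under a modest promoter such as PGK or EFS, with an IRES-linked selection marker, since tags can interfere with Ran or cargo binding. Check whether the knockout already carries drug resistance, and silently mutate the guide site if Cas9 remains. Transduce at an MOI around 0.3, select, and blot for near-parental expression. Switch to a doxycycline-inducible vector if expression is excessive or toxic.

I'd compare these lines:

- Parental and knockout cells with empty vector define the defect.
- Knockout cells with wild-type receptor test rescue, ideally in two independent clones.
- Knockout cells with a characterized transport-defective mutant, expressed equally, test whether rescue requires transport.
- Parental cells with wild-type receptor reveal overexpression effects.

If you also try rescuing with an import cargo, give it a nuclear localization signal that uses another receptor, and image it alongside an untargeted version. Extra cargo alone may stay cytoplasmic, where a chaperone such as Hsc70 can even raise luminescence, possibly by stabilizing luciferase.

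For the assay, start with 15,000 cells per well in 96-well plates and transfect the next day with 90 ng reporter and 10 ng TK-Renilla. Apply stress 24 hours later, keeping unstressed wells for every line. Pilot the dose and timing in parental cells, sampling at about 3, 6 and 16 hours, and choose a submaximal response. Then run triplicates on three separate days.

Include a reporter with mutated response elements to check specificity, and a constitutive firefly in parallel wells for each construct to catch effects on the enzyme itself. The latter matters especially with heat, which inactivates luciferase, because your knockout could alter its refolding. Examine basal and stressed signals separately, as a shifted baseline distorts fold induction.

Check ploidy before you start and after selection, because HAP1 cells readily become diploid and mismatched lines can mimic a phenotype.

A convincing rescue moves the reporter, an endogenous target transcript and a known cargo's localization back toward parental behavior. If only localization recovers, suspect an unrelated clonal difference and check with a fresh knockout pool.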